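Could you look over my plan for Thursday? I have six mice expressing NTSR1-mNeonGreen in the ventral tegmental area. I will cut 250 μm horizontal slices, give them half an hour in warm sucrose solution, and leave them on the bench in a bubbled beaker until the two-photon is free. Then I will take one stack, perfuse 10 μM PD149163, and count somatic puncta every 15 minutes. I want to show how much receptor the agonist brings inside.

Change what goes in your beaker. Cutting probably frees the tissue's own neurotensin, so plain recovery can leave receptors internalized before your first stack and make the agonist look weak.

Add the reversible antagonist SR48692 at 1 μM during recovery and throughout holding. Move each slice into drug-free ACSF only at the microscope, take your baseline, and apply agonist. Don't let carryover deter you, because 10 μM PD149163 still produces clear internalization.

The advantage has only been judged qualitatively, so stimulate a few normally recovered slices alongside to measure it.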